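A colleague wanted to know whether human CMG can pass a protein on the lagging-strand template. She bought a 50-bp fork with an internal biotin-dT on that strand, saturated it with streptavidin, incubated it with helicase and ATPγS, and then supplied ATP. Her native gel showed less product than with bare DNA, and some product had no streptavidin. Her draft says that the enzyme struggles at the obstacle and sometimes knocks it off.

Neither claim follows yet. Her gel reports loading and translocation together, and streptavidin was already present when CMG tried to load. On a fork this short, that order can cost about half the product, probably through crowding.

She should repeat the experiment with the helicase going on first:

1. Incubate 5 nM bare fork with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C.
2. Add excess traptavidin, allowing enough time to saturate the DNA in a pilot gel shift.
3. Supply 2.5 mM ATP with excess free biotin for 10 minutes at 30°C.
4. Stop with 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor, and run the samples unheated.

The effect need not be identical for every CMG, so she should include roadblock-first and roadblock-free lanes. Inhibition confined to the roadblock-first lane indicates defective loading.

The protein-free product is also ambiguous, because streptavidin leaves standard biotin-dT in duplex DNA unaided. Traptavidin releases biotin about ten times more slowly, but she should still verify retention on her duplex with free biotin and no enzyme.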